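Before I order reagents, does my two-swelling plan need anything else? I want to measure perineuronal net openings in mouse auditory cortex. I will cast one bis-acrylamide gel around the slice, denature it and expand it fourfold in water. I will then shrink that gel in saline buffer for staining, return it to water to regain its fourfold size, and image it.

A hasty answer would mistake your second swelling for a second casting and add a persulfate and TEMED quench. That treatment improves fidelity in mouse brain when another gel is polymerized inside an uncleaved one, on the strength of bench observation alone. Your gel merely shrinks and swells as the salt comes and goes. Whether quenching prevents bonding between networks or loosens things for the next gel, you have no next gel. Proceed as written: stain, re-expand, image, and divide the opening sizes by the final expansion factor.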